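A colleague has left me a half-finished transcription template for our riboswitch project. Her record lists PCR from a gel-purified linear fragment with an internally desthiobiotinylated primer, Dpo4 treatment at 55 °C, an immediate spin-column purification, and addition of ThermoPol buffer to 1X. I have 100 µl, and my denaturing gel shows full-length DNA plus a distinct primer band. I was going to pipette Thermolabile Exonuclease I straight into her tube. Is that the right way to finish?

Adding exonuclease straight to the sample is the standard shortcut, and its weakness is that any Dpo4 and dNTPs still present can act during digestion. At 37 °C, primers can anneal through a few bases and be extended into duplexes, which a single-strand nuclease leaves behind.

Your colleague, however, ran a column after the Dpo4 treatment. That took out the polymerase and nucleotides. Some primer came through, as it often does, but nothing remains to extend it. Your plan is right, and you need no further purification beforehand.

Save a small aliquot, then mix 0.5 µl of the exonuclease into the rest. The buffer already supplies magnesium. Digest at 37 °C for 4 minutes and move the tube to ice while you bring the block to 80 °C. One minute at that temperature inactivates the enzyme. Bind the DNA to a column, wash it twice, and recover it in 10 mM Tris-HCl, pH 8.0.

Run the product beside your saved aliquot on native and denaturing gels. You should find the template intact and the primer band gone.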